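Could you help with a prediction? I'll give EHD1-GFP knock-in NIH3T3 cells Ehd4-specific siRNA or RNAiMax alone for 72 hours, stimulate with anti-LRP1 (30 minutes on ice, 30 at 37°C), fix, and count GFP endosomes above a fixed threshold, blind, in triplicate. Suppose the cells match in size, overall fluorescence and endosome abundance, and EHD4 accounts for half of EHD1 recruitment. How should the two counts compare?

The Ehd4 siRNA cells should have fewer GFP-positive endosomes above threshold than the cells given RNAiMax alone.

Anti-LRP1 uptake stimulates recruitment of EHD1 to endosomes. If EHD4 accounts for half of that recruitment, an efficient knockdown will leave the average endosome with roughly half as much recruited EHD1-GFP, and the dimmer ones will fall below your cutoff. EHD4-independent recruitment will keep others visible.

The count could also fall if the siRNA lowered total EHD1-GFP, through off-target silencing or loss of stability. That would make the cells dimmer overall, however, and yours match in both fluorescence and size. They have the same amount of tagged protein, with more of it left off the endosomes. Endosome abundance also matches, so the lower count reflects reduced recruitment.

A drop to about half is a rough guide only, since the exact ratio depends on knockdown efficiency and on where the threshold sits. The fall will be larger if most control endosomes barely clear it, and smaller if most are far brighter.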